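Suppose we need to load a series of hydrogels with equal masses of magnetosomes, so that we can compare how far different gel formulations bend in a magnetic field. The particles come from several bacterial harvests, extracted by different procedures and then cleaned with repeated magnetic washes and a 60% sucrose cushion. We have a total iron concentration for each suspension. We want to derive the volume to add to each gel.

Unlysed cells can survive this cleanup with all their iron, of which only a fraction f, about 0.25–0.45, is magnetite.

If a fraction u stays unlysed, each unit of cellular iron yields f(1 − u) in free magnetosomes. Whole cells, at relative recovery k (0–1), add ku. Thus:

Measured/free = 1 + ku/[f(1 − u)].

With k = 1, 90% lysis overstates free magnetosomes by roughly 25–45%, flattering poorer extractions. This estimate is unvalidated, so count DNA-stained cells before and after lysis, and disrupt and repurify until microscopy shows none. Then divide target iron by the remeasured concentration.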